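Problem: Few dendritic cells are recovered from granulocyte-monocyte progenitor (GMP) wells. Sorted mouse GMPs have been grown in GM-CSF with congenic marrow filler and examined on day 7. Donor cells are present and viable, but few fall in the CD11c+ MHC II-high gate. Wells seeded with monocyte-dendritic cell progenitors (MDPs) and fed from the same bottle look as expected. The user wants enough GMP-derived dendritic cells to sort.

Likely cause: The wells are too young. Dendritic cell (DC) output from MDPs is greatest by about day 7, whereas output from GMPs is greatest after two weeks have passed. GMPs appear to move through Ly6C+ GMP, monocyte progenitor and MHC II-intermediate stages first. Waiting until day 9, doubling the input or adding more cytokine is unlikely to solve the problem.

Remedy:

1. Keep the remaining GMP wells and extend the schedule to three weeks. The MDP wells can be harvested now.
2. If you must restart, plate about 500–1,000 GMPs and 50,000 congenic filler cells in each well of a 48- or 24-well plate.
3. Feed at intervals of three to four days by replacing half the volume with fresh GM-CSF medium.
4. Supplement the day 7 count with replicate wells on days 14, 17 and 21. Use donor DC yield = live cells × donor fraction × DC fraction among donor cells. Judge by yield, as the DC percentage may climb while cells are being lost.
5. Harvest when yield is highest. If you can collect only once, choose a day between 16 and 21.
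6. Recover suspended and loosely attached cells by pipetting gently. Do not scrape off the macrophages.
7. Sort live, donor-marked CD11c+ MHC II-high events.

Verification: Most late GMP-derived DCs should stain for CD32b, unlike most early MDP-derived DCs. If they do not, check for masking by the CD16/32 blocking antibody. CD32b alone is insufficient for sorting, because Ly6C-negative MHC II-intermediate precursors also carry it, as do MDP-derived DCs by day 21. Exclude those precursors and any macrophage-like cells.

Scope: The timing was established in just one laboratory, so confirm the peak in your medium. Do not carry it over untested to human cells or to cultures containing FLT3 ligand or IL-4.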